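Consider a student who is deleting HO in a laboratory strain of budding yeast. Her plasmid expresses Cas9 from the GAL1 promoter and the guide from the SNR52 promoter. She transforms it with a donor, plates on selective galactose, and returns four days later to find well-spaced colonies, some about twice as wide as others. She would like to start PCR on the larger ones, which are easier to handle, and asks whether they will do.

Her plasmid has just one GAL1 promoter. When the nuclease and guide each have their own copy, the two can recombine and give large, poorly edited colonies, and then you should choose small ones. Her guide runs from SNR52, so there is no second copy to recombine with. Colony sizes can vary with a single-GAL1 plasmid too, and that variation alone is no reason to favor the small ones. She can go ahead with the convenient, well-separated colonies, check them by PCR from outside the donor arms, and sequence the clean positives.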